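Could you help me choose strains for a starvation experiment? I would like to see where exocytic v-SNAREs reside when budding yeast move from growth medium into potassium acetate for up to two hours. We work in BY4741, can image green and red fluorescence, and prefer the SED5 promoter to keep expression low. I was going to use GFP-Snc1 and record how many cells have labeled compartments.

Make GFP-Snc2 instead. For reasons that remain unknown, low-level GFP-Snc1 quickly spreads into a diffuse signal in acetate, so you would find hardly any compartments even though GFP-Snc2 still lights up a few enlarged ones.

Place one GFP at the N-terminus of Snc2, at its own locus, keeping your promoter. Add Drs2-3xmCherry to identify the trans-Golgi network, with GFP-Tlg2 plus mCherry-Snc2 as a fallback pair. Image during growth, within 45 minutes of transfer, and in the final half hour. Score each channel for foci, then assess overlap. Base your answer on Snc2.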